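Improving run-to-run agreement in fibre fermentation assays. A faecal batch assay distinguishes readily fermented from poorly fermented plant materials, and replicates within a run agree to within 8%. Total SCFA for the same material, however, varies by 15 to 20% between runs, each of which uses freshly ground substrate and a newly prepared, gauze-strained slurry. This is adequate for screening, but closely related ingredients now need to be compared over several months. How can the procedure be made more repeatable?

Prepare one batch of each substrate and one frozen inoculum for the whole study. Good agreement within runs points to the two things being remade each time, with the slurry probably contributing more.

- Pool stool from several donors, homogenise anaerobically, add glycerol to 10 to 15%, and store single-use aliquots at -80 °C. Thaw identically and wash anaerobically before use, since glycerol is fermentable. Freezing shifts the community somewhat, so check that known materials still rank correctly.
- Replace gauze with a fixed mesh, around 250 µm, and standardise stool concentration and blending time. Gauze passes variable amounts of solids, which carry both bacteria and fermentable material.
- Grind each substrate once through the same 0.5 mm screen, check its size distribution, and store it dry and frozen. Dose by dry weight, since particle size and moisture both affect yield.
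- Include a blank and a reference resembling the test ingredients in every run. Report blank-corrected SCFA relative to that reference, and run the closest comparisons together.

To identify the main source, cross two grinds with two independently prepared slurries in one run. Reinjecting a frozen supernatant with each analytical batch will reveal any instrument drift.

If fresh inoculum is essential, keep the same donors and treat run as a block in the analysis. Either way, confirm important differences with individual donors, because a pool represents only one community.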